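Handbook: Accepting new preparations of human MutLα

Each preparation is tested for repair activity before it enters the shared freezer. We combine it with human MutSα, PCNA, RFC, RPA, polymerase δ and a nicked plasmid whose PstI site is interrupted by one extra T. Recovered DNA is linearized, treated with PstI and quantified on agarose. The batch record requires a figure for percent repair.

1. Include a tube missing only polymerase, retaining MutSα. PstI can nick the insertion-free strand, so nearby MutLα nicks opposite can mimic repair. Blanks lacking either complex conceal this.
2. Calculate 100 × fragments / (fragments + full-length linear DNA). Record both values and subtract the blank, because the difference approximates repair requiring synthesis.
3. Test recognition with mispair-binding-defective MutSα, equivalent to yeast F337A. Do not subtract a MutSα-free tube, because omission can increase strand displacement in yeast reactions. Human proteins may differ, so compare the mutant and omission tubes to check.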